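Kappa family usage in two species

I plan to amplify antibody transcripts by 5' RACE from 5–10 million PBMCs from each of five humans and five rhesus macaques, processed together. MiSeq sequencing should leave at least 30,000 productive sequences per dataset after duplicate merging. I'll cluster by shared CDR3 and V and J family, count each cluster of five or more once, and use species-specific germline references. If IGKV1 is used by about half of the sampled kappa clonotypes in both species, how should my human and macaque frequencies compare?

The frequency you measure depends on what you count. Counting unique sequences would give extra weight to expanded clones and to transcripts with many PCR or sequencing variants, so a few large clones could skew an individual's result. Your clustering collapses such relatives and counts each cluster once. Errors that alter the CDR3 mostly form tiny clusters that fall below your cutoff, and they have little reason to favour one V family. Both species are treated alike, and the resulting unit is the clonotype, which is the unit in which you have specified IGKV1 usage.

In addition, 5' RACE avoids V-family primer bias, and species-specific references make family assignment dependable. If a dataset yields around a thousand clusters, the sampling error would be roughly 1.6 percentage points, with some biological variation between individuals on top of that.

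Your human and macaque IGKV1 frequencies should both be close to 50%, with overlapping individual values and no consistent difference between the species.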